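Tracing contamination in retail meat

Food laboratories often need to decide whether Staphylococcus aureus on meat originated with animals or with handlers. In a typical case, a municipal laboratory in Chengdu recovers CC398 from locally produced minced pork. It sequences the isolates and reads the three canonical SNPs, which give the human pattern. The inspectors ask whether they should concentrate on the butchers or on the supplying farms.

The pork's Chinese origin changes the reading. China has its own animal-adapted CC398 clade, which includes pig MRSA and carries the human SNP pattern, so this result excludes only the classic livestock lineage.

Place the isolates in a recombination-masked core-genome tree containing international references and regional animal and human genomes, both methicillin-resistant and susceptible. Supported membership of the regional animal clade indicates livestock ancestry. Confirm that the immune evasion cluster is incomplete or absent, and seek tet(L), since screening for tet(M) alone can miss this clade. Ancestry guides the inspection but does not prove the contamination route.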